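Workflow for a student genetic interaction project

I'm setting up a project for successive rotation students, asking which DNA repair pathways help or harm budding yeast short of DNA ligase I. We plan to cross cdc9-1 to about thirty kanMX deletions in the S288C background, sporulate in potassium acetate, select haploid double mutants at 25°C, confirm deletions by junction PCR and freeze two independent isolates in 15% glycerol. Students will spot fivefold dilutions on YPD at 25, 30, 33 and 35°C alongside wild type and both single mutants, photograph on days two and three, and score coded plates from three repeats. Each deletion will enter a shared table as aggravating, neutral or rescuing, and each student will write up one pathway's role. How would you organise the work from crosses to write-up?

Before dividing up the genes, I want to consider what each step selects for. Acetate sporulation and glycerol storage should be harmless here. The kanMX cassette can disturb neighbouring genes, but agreement among several deletions in a pathway makes that explanation unlikely. Selecting haploids at 25°C is more troublesome, because cdc9-1 is already partly defective there. The strongest aggravating deletions, particularly in recombination, may kill the double mutant, leaving only suppressed or disomic survivors that could pass junction PCR and score as neutral.

Then I consider the heat. It is meant to lower ligase activity, but it does so through a destabilised protein while also changing chaperone activity and protein turnover. The single mutants account for deletions that are heat sensitive on their own. They cannot reveal a deletion that changes how much mutant Cdc9 survives. Such a strain could grow better because it has more working ligase, and a student would wrongly conclude that the deleted pathway harms ligase-deficient cells. This is especially plausible for repair genes involved in ubiquitin or SUMO signalling. Both isolates and all three repeats would agree, and the shared table would pass the error on.

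I would have one person make and sporulate all the diploids first, then give each student a pathway to genotype, freeze, spot and score as you describe, with common reference strains on every plate. I would make two changes. First, obtain the doubles by tetrad dissection, recording consistently missing classes as synthetic lethal. Second, before write-up, retest the interactions supporting each pathway claim using an auxin degron on otherwise normal Cdc9 at constant temperature, checking that depletion is comparable between strains. Until then, the table should label them as interactions with cdc9-1. I am confident that losing lethal doubles is a real risk, and I suspect allele-specific effects will involve only a minority.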